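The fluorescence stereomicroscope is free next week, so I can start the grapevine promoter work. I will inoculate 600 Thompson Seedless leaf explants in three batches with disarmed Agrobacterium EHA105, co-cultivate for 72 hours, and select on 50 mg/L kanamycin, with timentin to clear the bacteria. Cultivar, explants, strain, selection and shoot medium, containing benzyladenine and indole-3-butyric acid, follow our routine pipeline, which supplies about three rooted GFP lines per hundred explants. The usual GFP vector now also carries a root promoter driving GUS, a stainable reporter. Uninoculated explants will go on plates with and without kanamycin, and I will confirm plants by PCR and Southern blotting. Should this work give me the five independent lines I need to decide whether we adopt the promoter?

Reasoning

At three rooted lines per hundred explants, 600 explants should give us about eighteen lines. Grapevine transformation is strongly dependent on genotype and tissue, and regeneration from leaves would be a worry if that rate were borrowed from another system. But it comes from our own pipeline, with the same cultivar, explants, strain, selection and medium, and it counts rooted GFP plants, so losses to browning, kanamycin and failed rooting are already included.

Chance alone is unlikely to take us below five. A count averaging eighteen has a standard deviation a little above four, putting four lines about three deviations below expectation. Batches vary more than that simple calculation allows, but even losing a whole batch leaves twelve expected, with only about a one percent chance of falling short.

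Could the added cassette lower the yield? It lengthens the transferred DNA by a few kilobases, well within what Agrobacterium routinely delivers, and GUS is harmless to plant development. Some inserts may be truncated, but discarding even a third of our eighteen lines would leave twelve. Nor does recovery depend on the root promoter working in shoots, since we identify transformants through kanamycin resistance and GFP. An inactive promoter would still give us plants, and with them an answer about adoption.

We could also overcount, through escapes, lingering bacteria or sibling shoots from one event. The uninoculated plates show whether the tissue regenerates and whether kanamycin suppresses it, while fluorescence helps expose escapes and chimeric sectors. Residual Agrobacterium can give a positive PCR, but timentin suppresses it, and Southern junction patterns both demonstrate integration and distinguish independent events from siblings. The lines we count should therefore be real and separate, letting us tell a consistent root pattern from an effect of one insertion site.

This work is very likely to give us at least five independent lines, probably with plenty to spare, so we should start next week as planned.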